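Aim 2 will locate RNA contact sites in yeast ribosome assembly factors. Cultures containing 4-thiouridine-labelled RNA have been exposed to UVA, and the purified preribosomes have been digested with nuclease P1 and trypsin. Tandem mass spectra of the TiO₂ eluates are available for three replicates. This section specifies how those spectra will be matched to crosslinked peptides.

Conventional searches allow one phosphate per nucleotide, following P1 chemistry, and can therefore miss the most abundant adduct, a mononucleotide bearing two. Even our smallest search will include +385.9916 Da (4-thio-UMP − H₂S + HPO₃) alongside +306.0253 Da. Because support for its predominance is limited, we will report each form's frequency. A parallel aliquot will receive lambda phosphatase, which dephosphorylates proteins but largely spares nucleotides. Persistence of the heavier adduct, while separately searched phosphopeptides decline, will indicate that the additional phosphate is on the nucleotide. Individual sites will still require supporting fragments.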